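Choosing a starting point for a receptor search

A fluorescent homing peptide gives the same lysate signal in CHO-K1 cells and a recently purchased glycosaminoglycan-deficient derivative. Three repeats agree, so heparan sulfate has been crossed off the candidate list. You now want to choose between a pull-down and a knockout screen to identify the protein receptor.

Hold off on both, because heparan sulfate is still a candidate. Even young mutant stocks can harbour cells that make it, and these can take over within weeks. Lysates hide them in every repeat. How often this happens is unknown, so test your stock.

Repeat the binding assay while staining both lines with the anti-heparan sulfate antibody 10E4 for flow cytometry, including viability and secondary-only controls. If the mutant contains positive cells, subclone it and retest a negative clone. Start the search once above-background binding persists on uniformly negative cells.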